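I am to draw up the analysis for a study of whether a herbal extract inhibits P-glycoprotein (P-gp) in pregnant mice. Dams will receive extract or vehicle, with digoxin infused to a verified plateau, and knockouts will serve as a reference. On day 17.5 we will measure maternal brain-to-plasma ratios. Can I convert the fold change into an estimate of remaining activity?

That conversion is only useful if the pump really governs where the probe goes. Give the probe an alternative way in, and large losses of activity produce changes too small to interpret. Digoxin in a pregnant mouse brings this to mind, because it appears to evade placental P-gp through gap junctions between two syncytial layers. For fetal ratios I would want paclitaxel and binding measurements.

But our tissue is the mother's brain. There P-gp faces the blood on a single endothelial layer, and removing it raises digoxin's ratio some fortyfold, which is ample range.

I will keep digoxin and analyse as usual. With R as the knockout's fold change over vehicle and F as the extract's, remaining activity is (R/F − 1)/(R − 1). I will report that with a confidence interval.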